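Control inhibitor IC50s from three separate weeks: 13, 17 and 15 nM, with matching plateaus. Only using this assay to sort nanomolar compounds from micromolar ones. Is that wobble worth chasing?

No, that is excellent reproducibility. Your values average 15 nM with a coefficient of variation of about 13%, and the highest is only 1.3 times the lowest. Agreement within two- to threefold between runs is generally considered acceptable, and ordinary dilution and curve-fitting error can easily account for your spread. The matching plateaus also suggest that the assay window is stable.

You are looking for differences of around a hundred- to a thousandfold, so this variation will only affect a call for a compound sitting almost exactly on your cutoff. I'd keep the protocol as it is and start testing, with a few light habits:

1. Include the control curve in every run and log its IC50 and plateaus. About 7.5 to 30 nM is a sensible working acceptance range, which you can refine as runs accumulate.
2. Repeat compounds that land within about threefold of your cutoff, using a fresh dilution series. Those far from it can be sorted on one good curve, with confirmation for any you take forward.
3. Keep the control in single-use aliquots, and run old and new reagent lots side by side when you switch, so that any future shift is easy to trace.

It would be worth investigating if the control left that range, drifted steadily in one direction over several runs, or lost a substantial part of its signal window. Nothing in 13, 17 and 15 nM suggests any of that.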